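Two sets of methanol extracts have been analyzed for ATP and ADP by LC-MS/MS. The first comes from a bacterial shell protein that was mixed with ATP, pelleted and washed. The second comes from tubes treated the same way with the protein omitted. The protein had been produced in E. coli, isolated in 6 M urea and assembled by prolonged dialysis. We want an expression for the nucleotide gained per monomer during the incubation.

Extracted nucleotide has three sources: net uptake g per monomer, wash carryover c, and host nucleotide h per monomer, which can outlast urea and dialysis. With n moles of recovered monomer, the extract contains A = n(g + h) + c moles.

Omitting protein measures only c, leaving g and h inseparable. We must also process protein never given ATP, yielding U = mh + b, where m is its recovered monomer and b is buffer alone. Hence, for each nucleotide:

g = (A − c)/n − (U − b)/m.

Although probably small, h is poorly characterized and matters at low occupancy, so determine it for each preparation.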